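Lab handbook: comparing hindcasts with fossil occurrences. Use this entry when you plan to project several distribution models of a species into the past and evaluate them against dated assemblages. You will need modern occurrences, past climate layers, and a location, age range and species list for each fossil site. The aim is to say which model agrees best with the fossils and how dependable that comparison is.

Our default is to report scores for all sites alongside scores at successive richness cutoffs. Dropping species-poor sites sounds like an improvement, because non-detection does not prove absence. For hartebeest hindcasts and Holocene African faunas, though, it lowers specificity, the true skill statistic (TSS) and AUC, while sensitivity, precision, F2 and Sørensen tend to rise. Differences among training datasets persist. With other species, regions or periods, assume a decline is possible.

1. **Fit the models and set thresholds on modern data.** Maximise sensitivity plus specificity. This keeps the fossils independent of model tuning.
2. **Project to each time slice and save the predictions.** Holding them fixed means that later score changes come from site selection alone.
3. **Assign records to every slice their dates overlap.** An age range often crosses slice boundaries.
4. **Score the complete set.** Sensitivity, specificity, TSS, AUC and precision on all sites provide your baseline.
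5. **Inspect sites lacking the species.** This tells you how specificity will move. Expect a fall if a larger share of rich than poor sites is predicted suitable, and otherwise expect it to hold or improve.
6. **Remove the poorest sites progressively and rescore.** Start with a final minimum of five to ten species in mind. Track the number remaining, because every step costs test sites.
7. **Record prevalence each time.** A larger proportion of presences can raise precision, F2 and Sørensen with no improvement in the model.
8. **Compare models within each cutoff.** This is the purpose of the exercise, as only then do they face the same test. Keep algorithm comparisons separate, since it is unsettled whether they are as stable as training-data comparisons.
9. **Report the full series with the unfiltered scores first.** Base your conclusions on the differences that persist, and state the cutoff at which any other difference disappears or reverses.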